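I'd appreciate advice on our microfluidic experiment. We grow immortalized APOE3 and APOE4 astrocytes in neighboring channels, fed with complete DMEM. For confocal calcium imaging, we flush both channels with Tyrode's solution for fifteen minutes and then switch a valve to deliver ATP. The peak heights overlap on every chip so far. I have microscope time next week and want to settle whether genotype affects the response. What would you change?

Most people would shorten the flush, but APOE3 peaks can climb to APOE4 heights after only two to five minutes without serum, closing a gap of roughly 2.5-fold. Change the reservoirs instead. Supplement every line, including the ATP feed, with 10% FBS from the same lot, and equilibrate for 20-30 minutes after dye loading. On separate chips, test five minutes of plain Tyrode's, with and without five minutes back in serum. Only APOE3 should rise and then recover. That check matters because the evidence rests on a single pair of lines.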